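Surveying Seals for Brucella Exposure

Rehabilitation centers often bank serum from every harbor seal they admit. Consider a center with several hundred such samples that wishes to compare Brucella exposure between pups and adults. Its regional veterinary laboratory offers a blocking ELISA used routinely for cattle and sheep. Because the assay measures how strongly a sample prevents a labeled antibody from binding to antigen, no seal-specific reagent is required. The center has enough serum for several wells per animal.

Titrate seal sera of known status before choosing a dilution for the survey. Simply following the livestock instructions is unreliable, because concentrated serum from another species may block the labeled antibody nonspecifically or by cross-reaction, inflating prevalence. Too much dilution has the opposite effect and erases true positives.

Dolphins illustrate the scale of the problem. With the INgezim Brucella kit and its 40% cut-off, livestock dilutions of 1:5 or 1:10 can misclassify up to roughly a quarter of unexposed dolphins, whereas 1:40 begins to miss infections. The provisional dolphin setting is therefore 1:20. Seals need their own determination, made as follows.

1. Assemble a positive panel from seals with culture-confirmed infection.
2. Assemble a negative panel of dozens of seals under human care that have had no wild contact, have no history suggesting brucellosis and have previously tested seronegative. Everything else depends on this panel. Rescued seals of unknown status cannot substitute, however healthy they look.
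3. Test each serum in duplicate at 1:5, 1:10, 1:20 and 1:40. For 100 µL wells, make up 20, 10, 5 and 2.5 µL of serum to volume with diluent.
4. Convert optical density (OD) to percent inhibition, 100 × (1 − sample OD / negative control OD), and graph both panels by dilution with the kit's cut-off marked.
5. From the dilutions that leave the whole negative panel below the cut-off, select the one that identifies the most infected seals.
6. Confirm the selection with independent reference sera where available, and state sensitivity and specificity with confidence intervals.

Culture-confirmed sera are scarce, and a dilution judged on the samples used to select it tends to look better than it is. Treat it as tentative until independently confirmed, particularly for weak or early responses. The survey will measure exposure, while a diagnosis of infection requires culture and PCR.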